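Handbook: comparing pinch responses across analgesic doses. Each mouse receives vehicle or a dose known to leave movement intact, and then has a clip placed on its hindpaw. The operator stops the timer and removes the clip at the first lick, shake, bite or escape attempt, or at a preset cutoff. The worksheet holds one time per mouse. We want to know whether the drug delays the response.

Pain behaviors share the available observation time, so during a sustained pinch, shaking can crowd out licking and mimic analgesia. Here, any first response stops the timer. A shake counts just as a lick does, so the ordinary latency analysis applies.

1. Enter each latency as recorded, since the type of response does not alter the endpoint.
2. Mark cutoff trials as censored, because their true latencies are unknown.
3. Compare doses using time-to-event curves, which accommodate censoring. With movement intact, read longer latencies as reduced sensitivity to pinch.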